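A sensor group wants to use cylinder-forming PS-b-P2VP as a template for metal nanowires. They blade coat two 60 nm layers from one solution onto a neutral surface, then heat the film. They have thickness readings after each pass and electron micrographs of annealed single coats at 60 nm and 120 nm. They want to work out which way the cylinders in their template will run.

Additive thickness suggests that two layers survive coating. Mixing across a layer of thickness h takes roughly h²/D, where D is the chain diffusion coefficient. Ordering requires movement over only about one domain spacing, so it can finish first. Domains then reduce D, preserving the early orientation.

The starting prediction therefore comes from the 60 nm images, since the 120 nm coat never had a buried boundary. Vertical layers may register and fuse. This mechanism is inferred from PS-b-PMMA, so test it here by comparing cross-sections of stacked and single 120 nm films.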